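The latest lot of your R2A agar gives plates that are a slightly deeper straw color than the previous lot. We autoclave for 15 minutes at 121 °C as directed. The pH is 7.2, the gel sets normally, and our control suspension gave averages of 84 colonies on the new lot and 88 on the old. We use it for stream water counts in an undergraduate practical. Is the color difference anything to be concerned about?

No, a slightly deeper straw color is normal variation between lots, and you can use the plates as usual. R2A contains yeast extract and peptones, whose color differs a little from batch to batch, and its glucose browns slightly with them during autoclaving.

Your checks cover what matters. The pH is on target at 7.2, the gel sets properly, and 84 colonies against 88 is about 95% recovery. Chance alone gives a scatter of about nine colonies per plate at that count, so a difference of four is no reason to change the practical or adjust the students' results.

The color would only deserve attention if a batch came out distinctly brown, particularly with a lower pH or a soft gel. That usually means overheating, which is easy to do when preparing large volumes for a class, so cool the medium to 45 to 50 °C after autoclaving and pour it promptly.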